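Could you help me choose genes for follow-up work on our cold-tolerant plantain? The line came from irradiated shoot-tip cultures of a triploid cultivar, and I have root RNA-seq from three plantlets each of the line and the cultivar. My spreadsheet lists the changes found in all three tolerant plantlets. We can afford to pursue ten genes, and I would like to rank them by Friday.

Plantlets from one culture can be chimeric or carry different deletions, so your spreadsheet may omit the line's predominant deletion. Rebuild it before ranking. At sites heterozygous in every parental sample, compare each plantlet separately with the parent. Keep runs of full or partial allele loss across neighboring genes, even those seen once. Reserve unanimity for point markers. Then genotype DNA from dozens of plants and several organs, with parental controls, and confirm copy number. Add genes within common deletions to your candidates, remembering that prevalence does not prove they cause tolerance.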